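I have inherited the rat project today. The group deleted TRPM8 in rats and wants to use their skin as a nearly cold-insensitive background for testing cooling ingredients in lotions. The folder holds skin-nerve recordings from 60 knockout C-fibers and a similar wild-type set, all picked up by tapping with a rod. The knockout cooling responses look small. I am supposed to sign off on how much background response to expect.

What could 60 units have left out? By the 3/n rule, a class I never saw could still be 5% of the population. If those fibers fire hard on cooling, this skin is much less quiet than we think. Being sensitive to tapping would not guarantee that they turned up.

So I need a second search that uses cold itself, in knockouts and wild types alike. I'll run the bath fast at 33–35°C, since a cooler one may hide fibers that start firing just below skin temperature. For each filament, I'll float a 1 cm³ ice cube slowly above the corium, held clear of the tissue, and listen for a prompt burst. Each hit gets ringed, confirmed as one unit, rewarmed, cooled to about 7°C over 60 seconds and tested mechanically.

I'll budget 100 filaments or more per genotype and write down the blanks too. Percent responders must still come from tapped units, recorded at the same baseline, because ice selects the liveliest fibers. I don't know whether rats have such a class, and this search is how I can check.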